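One setting applied to unlike candidates favours those it happens to suit.

Indole protects Pseudomonas bacteria against an antibiotic, but mutations can shift the dose that works. Tested only at the parent strain's dose, a mutant may appear to have lost protection that it still has.

In walking research, stability is estimated from curves of how quickly similar strides diverge. Force and pressure curves level off at different times, so one fitting window samples different phases of each.

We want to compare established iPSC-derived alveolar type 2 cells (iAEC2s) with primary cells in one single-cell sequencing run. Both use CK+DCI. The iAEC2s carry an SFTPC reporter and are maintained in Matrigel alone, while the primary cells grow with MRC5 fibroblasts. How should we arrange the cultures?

These populations have separate routines, and forcing one on both would penalise the newcomer.

| Parallel | Here |
|---|---|
| Parent's dose | Primary cells' fibroblasts |
| Misjudged mutant | iAEC2s |
| Fixed window | Equal culture time |

The particulars have to be learned. MRC5 cells reduce SFTPC in iAEC2s within a week and make a subset transitional and KRT17-positive. The iAEC2s also reach confluence about three times sooner. Matching everything would understate the resemblance.

Keep the benchmark iAEC2s feeder-free. Start primary cocultures about 21 days before capture, and iAEC2s about 7 days before, at 400 cells/µL of Matrigel. Capture both together at similar confluence, without gating on the reporter, which would hide drift.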